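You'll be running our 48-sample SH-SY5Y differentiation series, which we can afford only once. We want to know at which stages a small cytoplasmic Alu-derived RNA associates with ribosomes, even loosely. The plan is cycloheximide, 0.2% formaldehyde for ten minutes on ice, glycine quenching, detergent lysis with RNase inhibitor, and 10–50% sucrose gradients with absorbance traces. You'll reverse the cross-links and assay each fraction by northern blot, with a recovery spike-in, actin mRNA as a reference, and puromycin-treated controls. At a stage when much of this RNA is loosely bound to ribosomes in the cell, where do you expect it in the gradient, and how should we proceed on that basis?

The RNA will sediment with ribosomes only if its association survives lysis and hours of centrifugation. A loose partner dissociates on dilution and has little chance to rebind as the ribosomes move away. Cycloheximide holds ribosomes on mRNA but does not generally secure peripheral partners, so retention depends on the formaldehyde.

Mild fixation can preserve translation complexes, which makes your conditions a reasonable starting point. However, formaldehyde needs suitably placed reactive groups, works slowly on ice and reacts poorly with base-paired RNA. A compact Alu RNA, probably bound by SRP9/14, may offer only a small contact surface. It could become cross-linked to its own proteins without ever being tethered to the ribosome. I don't know the capture efficiency, but if it is low, an RNA that was mostly bound in the cell will run mostly free.

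Your controls would not reveal this. The spike-in measures recovery, while actin mRNA and the absorbance traces would look normal without any fixation. Puromycin helps establish that a heavy signal depends on translating ribosomes, but says nothing about RNA that has already fallen off. All 48 samples could therefore pass every check and give a false negative.

So even at a stage of extensive loose binding, I would expect much of the RNA, possibly nearly all, near the top, with only the captured share in the subunit, 80S or polysome fractions.

That risk is too large for a series we can run only once. I would first titrate fixation on spare cells, including an unfixed sample and matched puromycin controls, looking for retention that levels off while the profiles remain resolved and the heavy signal remains puromycin-sensitive. I would also reprobe those blots for 7SL RNA as a related ribosome binder, bearing in mind that its extra contacts make it easier to retain. We should commit the series only once the pilot shows capture of your RNA, and even then, signal at the top will not prove that it was free in the cell.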